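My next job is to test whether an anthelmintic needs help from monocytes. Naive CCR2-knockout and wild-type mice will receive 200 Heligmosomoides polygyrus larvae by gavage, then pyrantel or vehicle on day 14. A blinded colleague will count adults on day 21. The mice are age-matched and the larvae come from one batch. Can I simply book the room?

Before treatment even starts, a compromised host has to come through a wound. Wherever that is required, the wound may decide who enters the comparison.

Mine comes from larvae leaving the gut wall. Both knockout arms could be gone before dosing, or reduced to lightly infected survivors that I'd wrongly treat as comparable with wild types.

CCR2-deficient mice can die with intestinal bleeding 7–9 days after this challenge unless vaccinated, in which case they survive and clear it. Why is unsettled, and rates may vary between colonies, but a drug on day 14 comes too late.

I'll book a pilot of a few knockouts instead, with humane endpoints and close checks on days 6–10. If it shows losses, matched samples on days 5–6 can still measure establishment, but the drug question will need a separately piloted lower dose for everyone. I'll record survival throughout and enter any lost arm as unavailable, never as zero worms.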